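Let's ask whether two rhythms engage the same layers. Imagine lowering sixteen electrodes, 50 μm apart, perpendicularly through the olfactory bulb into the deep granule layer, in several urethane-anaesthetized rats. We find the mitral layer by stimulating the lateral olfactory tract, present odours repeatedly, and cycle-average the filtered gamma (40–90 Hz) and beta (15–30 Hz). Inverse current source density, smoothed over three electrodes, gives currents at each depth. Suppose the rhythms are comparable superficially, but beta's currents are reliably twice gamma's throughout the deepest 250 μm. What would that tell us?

If this result were to mislead you despite good penetrations and a clear mitral landmark, the first place I would look is the end of the array. Inverse current source density has to assume something about currents beyond the last contact, and a strong beta generator lying deeper could be partly assigned to the final electrodes. That error falls mainly on the last contact, and your smoothing spreads it to the next. Your difference covers five or six contacts, so it would have to persist almost undiminished well into the array. A distant field varies smoothly and contributes little curvature there, and both rhythms pass through the same linear calculation. An edge effect is therefore unlikely to explain a sustained twofold difference, as you can confirm by disregarding the last two estimates.

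The other step the landmark cannot check is cycle averaging. If gamma cycles were aligned less precisely, their average would shrink. But uniform timing error, like a simple difference in overall strength, would scale the whole profile, whereas your rhythms match superficially. To halve only the deep gamma signal would take roughly 65 to 70 degrees of additional phase jitter across a few hundred micrometres. That is unlikely when the superficial and deep currents flow largely through the same radially oriented granule cells.

I would take the result as showing that the rhythms have different laminar current distributions, with beta involving relatively more coherent transmembrane current in the deep granule layer under urethane. Beta is thus more than a slower, scaled copy of gamma. Greater recruitment of deep granule cells or centrifugal input to that layer would both fit. The measurement does not choose between them, because deep currents can be either local synaptic currents or the passive return from synapses higher up the dendrites.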